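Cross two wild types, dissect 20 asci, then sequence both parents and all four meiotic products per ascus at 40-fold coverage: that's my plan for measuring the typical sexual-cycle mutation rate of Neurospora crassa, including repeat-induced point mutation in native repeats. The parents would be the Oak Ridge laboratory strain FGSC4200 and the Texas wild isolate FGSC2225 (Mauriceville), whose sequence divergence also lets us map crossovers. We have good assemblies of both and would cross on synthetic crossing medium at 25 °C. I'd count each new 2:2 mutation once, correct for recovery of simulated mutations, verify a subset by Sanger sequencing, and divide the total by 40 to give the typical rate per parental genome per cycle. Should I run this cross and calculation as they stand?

Detection in repeats is the first concern, since reads there can map ambiguously. Good parental assemblies, 40-fold coverage, simulated mutations and Sanger checks address this reasonably. The arithmetic also holds for independent asci: a mutation fixed before premeiotic replication appears in two products, and 20 asci sample 40 parental genomes. Later events confined to one product are excluded, but repeat-induced point mutation (RIP) is premeiotic and is expected to dominate.

Those 40 genomes, however, are only two genotypes copied 20 times each. That would matter little if the rate were a uniform property of the species, but RIP acts within each parental nucleus on duplications that are sufficiently long and similar. Old, heavily mutated repeats are poor targets, whereas one recent duplication can attract tens or hundreds of changes in a cycle. The total could therefore be set largely by a few sequences that one parent happens to carry, as well as by the pair's RIP efficiency.

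Nothing stated shows that Oak Ridge and Mauriceville are alike or representative in these respects. The divergence that helps map crossovers gives reason to expect different repeat contents. If one mutates ten times as much as the other, dividing by 40 gives a correct average for this cross that describes neither parent. Assigning mutations to their parent of origin would expose the imbalance, but could not show which rate is typical, and more asci from the same cross would not help.

I would not run this unchanged as a measure of the typical rate. Keep this cross, but spread the sequencing effort over several crosses that include unrelated wild isolates, with each ascus from a separate perithecium. Then report recovery-corrected rates for each parent, and let their spread determine whether a single typical value is defensible.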